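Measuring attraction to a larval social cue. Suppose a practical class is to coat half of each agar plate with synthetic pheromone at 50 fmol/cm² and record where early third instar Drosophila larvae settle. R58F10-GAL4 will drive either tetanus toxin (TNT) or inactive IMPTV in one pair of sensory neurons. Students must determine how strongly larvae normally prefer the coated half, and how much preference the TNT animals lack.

Preference scores here combine synaptic block with a loss that needs no cleavage. IMPTV larvae therefore score above TNT larvae but below non-expressing ones, and alone they understate both requested quantities. Does the inactive protein injure the neurons? Our best guess is only "perhaps", since the driver, insertion or background would fit equally well. The class should add background-matched larvae carrying UAS-TNT and the driver's empty landing site, and test all three genotypes together. Take normal preference from these added larvae, and subtract the TNT mean to obtain the total deficit.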